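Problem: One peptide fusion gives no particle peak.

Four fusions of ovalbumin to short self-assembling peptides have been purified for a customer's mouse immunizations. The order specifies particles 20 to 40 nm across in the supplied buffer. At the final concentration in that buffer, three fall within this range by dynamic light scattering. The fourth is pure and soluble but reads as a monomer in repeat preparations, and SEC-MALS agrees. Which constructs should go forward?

Advance the three that form particles and set the fourth aside. A monomeric reading can mislead when the aim is to find the most immunogenic fusion, because a construct with no detectable assembly may still improve the antibody response. This order, however, calls for particles of a stated diameter. Size is itself the required property, and you measured it under the conditions of supply. Even excellent titers would not bring the fourth construct within specification. Record its failure to assemble, and complete the usual purity, binding and stability checks on the others.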